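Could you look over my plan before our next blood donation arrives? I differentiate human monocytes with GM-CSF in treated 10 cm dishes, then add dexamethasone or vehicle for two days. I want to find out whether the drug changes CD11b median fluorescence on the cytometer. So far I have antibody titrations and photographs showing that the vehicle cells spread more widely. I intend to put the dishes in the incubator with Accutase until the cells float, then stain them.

Change the lifting step first. In tightly attached mouse macrophages, longer, warm Accutase digestion reduces CD11b staining, probably by cleaving the protein. If your vehicle cells take longer to float, that could masquerade as a drug effect. Even equal exposure would not guarantee equal loss.

Rinse with PBS lacking calcium and magnesium, add 4 mL of room-temperature Accutase, and time ten minutes on the bench. Stop then, however many cells remain. Transfer the loose cells to cold medium with 10% serum, gently scrape the rest into cold PBS, and combine them. Spin at 300 × g for ten minutes, wash, and stain, including a viability dye.

The mouse evidence is limited, so test this with your human cells and antibody. For both treatments, harvest replicate sister dishes with EDTA on ice for 15 minutes and scraping. Divide Accutase intensity by EDTA intensity in matching live gates. If that ratio is below one by more than replicate scatter, digest for less time or adopt EDTA. Compare viability and subsets too, since the EDTA harvest can lose cells selectively.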